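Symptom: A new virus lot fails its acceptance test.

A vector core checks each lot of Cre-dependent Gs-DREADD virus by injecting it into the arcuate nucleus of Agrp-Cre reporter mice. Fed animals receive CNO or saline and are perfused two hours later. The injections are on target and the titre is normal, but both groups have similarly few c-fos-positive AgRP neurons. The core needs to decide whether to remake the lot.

Likely cause: A good lot can fail this test. Gs signalling in AgRP neurons can phosphorylate CREB and drive days of feeding without detectably inducing c-fos, even though CREB regulates Fos. The test suits Gq-DREADDs, which induce c-fos here without detectably raising phosphorylated CREB (pCREB).

Remedy: Hold the lot and base acceptance on pCREB.

1. Stain spare sections for pCREB and the receptor's tag, since working receptor may show no native fluorescence.
2. Score each mouse as 100 × pCREB-positive reporter cells / all reporter cells.
3. Compare CNO-treated mice with saline controls and with reporter-only mice given CNO. Use fed animals early in the light phase, because fasting raises pCREB. A separate group fasted for 20 hours checks the stain.
4. Size the final test at about 16(σ/Δ)² + 1 mice per group, using the pilot pCREB difference, Δ, and between-mouse standard deviation, σ.

Caution: Evidence for this pattern is limited in dose, timing and expression level. Try both markers on each new construct, and never reject a Gs lot for absent c-fos alone.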